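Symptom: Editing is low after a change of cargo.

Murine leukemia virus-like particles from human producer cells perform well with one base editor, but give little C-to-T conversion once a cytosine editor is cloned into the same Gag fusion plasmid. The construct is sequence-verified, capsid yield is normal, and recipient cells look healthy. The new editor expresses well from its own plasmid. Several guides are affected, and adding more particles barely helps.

Check first whether the fusion still uses native viral Gag codons. The editor is translated as part of the Gag protein, so those codons can limit how much is made and packaged. This can make a good editor look severalfold worse than it is.

The usual controls miss the problem. Expressing the editor alone leaves Gag out. Normal capsid yield can come from the helper, which builds particles without cargo. A fast previous cargo such as ABE8e may have tolerated sparse loading, and a flat dose response could reflect uptake saturated by underloaded particles.

To test and correct it, take these steps.

1. Resynthesize the fusion's Gag with human-optimized codons, changing no amino acids. Match the producer species, whatever the recipient.
2. Preserve the editor sequence, tag, protease cleavage site, and export and localization signals. Use the existing Gag-Pol helper.
3. Prepare both versions together. Begin each 75 cm² flask with 1,125 ng fusion, 3,375 ng helper, 400 ng envelope and 4,400 ng guide plasmid.
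4. Run a Cas9 or tag ELISA and a p30 ELISA. A higher editor-to-p30 ratio indicates better loading. Particle number is approximately 0.2 × p30 molecules / 1,800, if 20% of p30 is particle-associated and each particle holds 1,800 copies.
5. Titrate both preparations on cells, then make site-by-site comparisons at one matched dose.

When cargo and editing both improve, supply was limiting, and you should adopt the recoded plasmid. When cargo does not improve, check fusion expression and vary the fusion-to-helper ratio. When extra cargo brings no extra editing, investigate guide loading, cargo release, uracil repair and deaminase activity.

For AncBE4max, about twice the cargo is a reasonable expectation, with editing gains that vary by site. Other cargoes are untested, so keep the native control and report efficiency for the specific formulation.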